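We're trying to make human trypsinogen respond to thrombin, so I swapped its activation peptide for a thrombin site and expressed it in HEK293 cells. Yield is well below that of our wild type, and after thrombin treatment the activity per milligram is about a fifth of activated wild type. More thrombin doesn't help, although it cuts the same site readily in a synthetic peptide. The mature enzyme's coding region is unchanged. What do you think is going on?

My best bet is that removing the native activation peptide is the problem. Without its acidic segment, trypsinogen can express poorly and give less activatable enzyme per milligram, even with a good cleavage site.

I'd consider these causes in order:

1. The missing propeptide may aid folding or site presentation, though the mechanism is uncertain. Rebuild as signal peptide, entire native propeptide (APFDDDDK), thrombin site and mature enzyme, with any tag at the C-terminus. Thrombin's cut then removes everything upstream. Meanwhile, look for retention in cells, disulfide-linked aggregates on a non-reducing gel and an early size-exclusion peak. Try expression at 32°C and keep only the monomer.
2. The zymogen may be leaky, since the acidic residues suppress autoactivation and a thrombin site is also an excellent trypsin substrate. This would show as activity before thrombin treatment, or fragments and serpin complexes on a blot. Harvest earlier from serum-free medium containing aprotinin, purify cold with benzamidine, and store at about pH 3. Remove the inhibitors thoroughly before activation, especially aprotinin.
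3. The junction may be cut incorrectly or poorly. Trypsin needs its native N-terminal isoleucine, so leftover site residues can cripple it. Thrombin prefers a small residue at that position, and a free peptide doesn't reproduce the folded protein's accessibility. Check that your peptide spanned the real junction, and add any spacer upstream of the site. Slow cleavage alone fits poorly, since more thrombin should help.

While cloning, assay untreated mutant and wild type, and follow both at pH 8 with calcium for a few hours. Earlier, accelerating activity in the mutant indicates autoactivation. For thrombin-treated samples, add hirudin before reading, since thrombin cleaves many trypsin substrates. Intact mass before and after treatment will show where cleavage occurs.

Rescue isn't guaranteed with a thrombin site, so run the old and rebuilt constructs side by side, recording yield and activity per milligram separately. Expect enterokinase to activate the rebuilt one too, which rules it out for samples containing that enzyme.

If yield stays low, mutate the catalytic serine to alanine in mutant and wild type. If the yield gap closes, trypsin activity is responsible. If it persists, pursue folding and secretion.

If autoactivation is confirmed, screen a few junctions with the propeptide retained, ranking them by thrombin activation relative to autoactivation, since acidity near the cut can slow thrombin too.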